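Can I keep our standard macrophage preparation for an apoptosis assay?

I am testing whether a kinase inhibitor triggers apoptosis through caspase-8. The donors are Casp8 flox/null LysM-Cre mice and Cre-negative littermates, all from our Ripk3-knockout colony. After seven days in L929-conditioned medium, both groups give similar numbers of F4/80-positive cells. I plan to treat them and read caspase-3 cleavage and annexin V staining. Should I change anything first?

A quick verdict that these cultures must be full of undeleted cells would cost you months of needless breeding. That concern applies when necroptosis is intact. There, one excision in flox/null marrow may kill early progenitors and select escapers, and the better starting point is flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF. That recipe can work without rescue, although experience varies between labs and anyone adopting it should pilot it.

Your mice all lack RIPK3. Their progenitors cannot undergo the necroptosis that caspase-8 normally restrains, so early deletion does not create that selection. The null allele simply does its usual job of making deletion more complete.

Keep your cross and use one batch of L929 medium for both groups. Verify loss of caspase-8 by PCR and immunoblot, as for any conditional knockout, then run vehicle and inhibitor on each genotype. If apoptosis falls in the deleted cells, that supports caspase-8 dependence. Your controls already share the Ripk3 deficiency, so just state that background when reporting the result.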